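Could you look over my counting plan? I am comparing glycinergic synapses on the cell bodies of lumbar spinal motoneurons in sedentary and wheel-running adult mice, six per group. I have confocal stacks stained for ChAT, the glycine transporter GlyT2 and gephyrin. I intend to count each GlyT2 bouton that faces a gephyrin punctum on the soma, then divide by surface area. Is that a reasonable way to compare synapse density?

Yes, go ahead. Requiring gephyrin causes trouble at GABAergic synapses on neocortical pyramidal somata, where roughly a fifth to a third can lack detectable signal. Those contacts are better defined by presynaptic markers plus GABA-A receptors, with gephyrin scored separately, although reports differ between laboratories and the shortfall needs checking locally.

Your synapses are glycinergic contacts on spinal motoneurons. Gephyrin binds the glycine receptor directly and holds it at these synapses, so it is an established postsynaptic marker for your purpose.

Code the files to hide the groups, and reconstruct each soma from ChAT. Set intensity thresholds using staining controls and apply them consistently. Count a GlyT2 bouton once when gephyrin lies between it and the motoneuron, even if it faces several puncta. Follow it through adjacent planes to confirm which cell it contacts. Shift one channel to estimate chance pairings, as in any apposition analysis.

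Divide each count by the surface area sampled, average the cells within each mouse, and compare the groups with mice as the replicates.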